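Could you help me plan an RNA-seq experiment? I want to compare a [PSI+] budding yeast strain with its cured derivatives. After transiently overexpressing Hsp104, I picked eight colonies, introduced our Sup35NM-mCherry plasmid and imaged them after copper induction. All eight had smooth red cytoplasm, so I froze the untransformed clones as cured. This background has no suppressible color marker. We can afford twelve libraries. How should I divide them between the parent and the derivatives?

Rescore the clones with Sup35NM-GFP, beside their [PSI+] parent, before ordering any libraries. Their status is still unknown, because a clone that kept the prion would probably also look smooth with mCherry. The likely explanation, though unproven, is that the fusion gets cut into fluorescent pieces that cannot enter aggregates. You could end up sequencing [PSI+] against [PSI+] and concluding that the prion does little.

Include an established [psi-][pin-] strain, and give every culture the same construct and 50 µM copper sulfate. Image at the earliest time that the parent shows distinct foci. Should it never show them, troubleshoot with a verified [PSI+] stock before believing any negative. Otherwise, shortlist clones whose proportion of cells with foci resembles the negative control. Keep rings and rods out of that count, as they point to fresh aggregation in [psi-][PIN+] cells.

Next, return to the untransformed stocks and use semi-denaturing agarose electrophoresis to verify that SDS-resistant Sup35 is present in the parent and absent from your shortlist. Then sequence six separate parent cultures and two cultures each of three confirmed derivatives.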